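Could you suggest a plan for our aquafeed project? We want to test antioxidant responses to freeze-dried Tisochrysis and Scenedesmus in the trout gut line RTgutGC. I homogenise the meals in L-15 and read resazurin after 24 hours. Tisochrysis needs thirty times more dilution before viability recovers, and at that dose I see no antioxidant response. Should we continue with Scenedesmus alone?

Keep both until you have compared extracts of washed biomass. Dried algae carry cultivation residues that can harm cells and push doses too low to reveal activity. Removing them can close even a thirtyfold gap, but it must precede homogenisation, because dissolved residues pass through filters.

1. Disperse each meal gently in isotonic L-15 at 100 mg/mL. Spin just hard enough to pellet it, collect the liquid, and repeat with fresh medium.
2. Refill to the original volume, disrupt with beads at 4°C and check breakage microscopically. Remove coarse debris at 200 × g for 10 minutes.
3. Compare with unwashed extract from 1% to 0.0001% w/v, based on starting meal weight. Use your full 24 hours, since support for this approach comes from short mammalian cell exposures.
4. Apply the collected liquids at equivalent doses. Toxic washes with a gentler extract indicate removable material, possibly salts. A toxic final wash calls for another round.
5. Measure protein and pigment in washes and extracts to check for leakage.

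Then repeat the antioxidant assay at half each washed limit, with viability measured alongside.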